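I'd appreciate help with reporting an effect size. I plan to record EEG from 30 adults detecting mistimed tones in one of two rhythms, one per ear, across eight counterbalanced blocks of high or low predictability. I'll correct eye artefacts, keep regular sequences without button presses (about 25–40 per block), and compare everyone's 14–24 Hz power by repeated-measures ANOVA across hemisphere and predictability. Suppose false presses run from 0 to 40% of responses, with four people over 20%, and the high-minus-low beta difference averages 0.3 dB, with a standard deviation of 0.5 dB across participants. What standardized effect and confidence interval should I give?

Report Cohen's dz = 0.60, with a 95% confidence interval of approximately 0.21 to 0.99, alongside the raw difference of 0.30 dB (95% CI 0.11 to 0.49 dB).

For a within-participant contrast, dz is the mean difference divided by the standard deviation of the differences, here 0.3/0.5. The standard error is 0.5/√30, or 0.091 dB, giving t(29) = 3.29 and p ≈ 0.003. Assuming that the difference is averaged across hemispheres, this is your predictability main effect, F(1, 29) = 10.8, with partial eta squared of 0.27. The standardized interval should come from the noncentral t distribution, which allows for uncertainty in the standard deviation. Label the effect as dz, since it is not directly comparable with a between-groups d.

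The four people with over 20% false presses might have been less attentive or supplied fewer clean sequences, but that is no reason to change the estimate. Sequences with presses are already excluded, and 25–40 per block leaves roughly 100–160 per condition, enough for a reasonable power average. Each person also serves as their own control, and any extra noise they contribute is already in the 0.5 dB standard deviation and your interval. Such noise would tend to shrink dz, not create an effect. Keep all 30 participants and describe the false-press range with your behavioural results.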